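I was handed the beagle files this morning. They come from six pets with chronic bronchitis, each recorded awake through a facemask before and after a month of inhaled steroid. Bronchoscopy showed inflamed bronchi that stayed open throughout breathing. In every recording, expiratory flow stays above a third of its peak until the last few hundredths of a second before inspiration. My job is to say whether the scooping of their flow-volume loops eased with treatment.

Could the loops be hiding anything? That happens when a dog with severe bronchial collapse empties quickly and then spends most of expiration barely moving air. Such a tail nearly vanishes on a volume axis and has to be measured against time. These beagles have open bronchi and keep up substantial flow almost until they inhale, so there is no tail to lose. I will use the loops as requested, divide peak expiratory flow by flow at half the exhaled volume, and compare each dog's median before and after treatment.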